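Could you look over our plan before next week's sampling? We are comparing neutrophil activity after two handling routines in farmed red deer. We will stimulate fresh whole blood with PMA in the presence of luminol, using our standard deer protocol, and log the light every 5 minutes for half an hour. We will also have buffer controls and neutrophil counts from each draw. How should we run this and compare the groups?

Keep your half-hour recording. Runs end too early when a schedule is carried over to slower-responding blood, such as that of horses, which seems to peak near 50–60 minutes with about 0.9 µM PMA at 37.5 °C and calls for at least 90 minutes. You are testing deer under a deer protocol, so the expected peak at 10–15 minutes lies comfortably inside your window. Collect the readings as planned, divide them by neutrophil count, and compare the groups' curves in a mixed model with animal as a random intercept and autoregressive errors.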